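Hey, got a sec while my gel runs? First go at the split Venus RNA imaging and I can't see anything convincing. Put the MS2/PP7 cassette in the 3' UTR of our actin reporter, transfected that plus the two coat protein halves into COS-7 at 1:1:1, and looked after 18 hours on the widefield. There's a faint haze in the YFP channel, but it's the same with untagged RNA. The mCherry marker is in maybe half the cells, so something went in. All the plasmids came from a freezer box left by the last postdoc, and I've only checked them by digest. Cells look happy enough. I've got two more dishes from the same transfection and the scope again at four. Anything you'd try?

My bet is that there's too little specific signal over the background from Venus halves pairing on their own. Move one dish to 30 degrees now, with CO2 or buffered medium, since cooling helps split Venus mature. Save the other for 36 to 48 hours.

At four, use phenol red-free medium and a 60x or 100x oil objective, assuming the dishes are glass-bottomed. Pick dim to moderate mCherry cells and try 0.5 to 1 second exposures. Compare them with mCherry-negative neighbours: equal haze means autofluorescence, while extra haze suggests self-assembly or bleed-through. Check the repeat count too, because a single hairpin pair won't give visible spots.

Send all three plasmids for whole-plasmid sequencing today. Repeats shrink in bacteria, and a digest can miss a frameshift or mismatched Venus halves. If the cassette has shortened, recover an intact clone in a stable strain at 30 degrees.

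Next transfection, try reporter and halves at 5:1:1 and 10:1:1, cutting the coat protein DNA to lower the background. Include a dish with the reporter and nuclear-localised MCP fused to intact GFP, if you can borrow it. Spots there would point to the split pair as the problem. If that's blank too, check the transcript by smFISH or RT-qPCR.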